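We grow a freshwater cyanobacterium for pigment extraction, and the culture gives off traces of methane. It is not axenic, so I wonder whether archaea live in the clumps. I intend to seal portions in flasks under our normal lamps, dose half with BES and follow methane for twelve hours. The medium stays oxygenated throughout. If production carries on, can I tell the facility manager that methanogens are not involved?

That conclusion could dismiss methanogens that are really active. BES can increase methane output in lit, oxygenated lake water, sometimes many times over. If it does so in your culture, new production could replace what it suppresses. The link to photosynthetic bacteria is tentative, so check how your own material behaves.

1. Most importantly, assay mcrA and methanogen 16S rRNA genes and transcripts at zero and twelve hours, including the clumps from undosed flasks. Absence at adequate sensitivity supports a minor role. Expression plus a decline under BES supports some contribution without sizing it.

2. Run dosed and undosed triplicates in light and darkness, with sterile-filtered medium treated likewise. Sample at several times, track oxygen, and test slopes for changes in either direction.

3. Measure transcripts of the pigment synthesis reductases DPOR and COR relative to recA. An increase with BES warns that phototrophs are responding.

Read the undosed rate minus the dosed rate as inhibition minus stimulation. Without the methanogen assays, that net effect is all you can give your manager.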